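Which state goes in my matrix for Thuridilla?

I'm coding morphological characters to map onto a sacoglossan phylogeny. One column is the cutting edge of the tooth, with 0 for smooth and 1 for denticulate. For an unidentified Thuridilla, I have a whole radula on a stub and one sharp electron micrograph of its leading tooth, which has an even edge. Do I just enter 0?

Leave the cell open for now. In the related Elysia, a smooth leading tooth can share a radula with denticulate older teeth. That may not hold for your animal, but you can check. Image every accessible, fully formed tooth in both limbs by SEM, right to the oldest descending tooth. Note each position and score it as denticulate, smooth after tilting, or unscorable. Enter 0 only if neither limb shows denticles, and state your coverage and resolution. If both states occur, code both, note that they share one radula, and treat the character as weak for diagnosis.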